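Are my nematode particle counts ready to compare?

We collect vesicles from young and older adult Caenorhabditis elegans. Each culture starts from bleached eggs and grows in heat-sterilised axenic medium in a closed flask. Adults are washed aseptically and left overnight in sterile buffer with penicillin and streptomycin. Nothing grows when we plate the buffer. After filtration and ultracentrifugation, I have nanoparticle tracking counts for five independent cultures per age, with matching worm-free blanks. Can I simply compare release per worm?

Trusting penicillin, streptomycin and an empty plate is common practice, but it can let mycoplasma be counted as vesicles. The organism withstands penicillin, often tolerates streptomycin, goes unseen on ordinary agar and can slip through filters into the pellet. This matters for parasites pulled from an animal's gut, where washing and culturing with ciprofloxacin and testing each day's medium are warranted.

What settles your case is how the cultures begin. Bleaching strips microbes from the eggs, and the animals then spend their lives in heat-sterilised medium. They never encounter a host intestine from which to carry anything over. Your existing procedure is appropriate.

So yes, make the comparison. For each culture, subtract the matching blank's concentration, multiply by the final sample volume, allowing for any dilution, and divide by the number of worms and the hours of collection. Compare the ages using cultures as your replicates. Check that survival was similar, because dying animals shed debris. Express the answer as particles per worm per hour, since tracking also counts objects that are not vesicles.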